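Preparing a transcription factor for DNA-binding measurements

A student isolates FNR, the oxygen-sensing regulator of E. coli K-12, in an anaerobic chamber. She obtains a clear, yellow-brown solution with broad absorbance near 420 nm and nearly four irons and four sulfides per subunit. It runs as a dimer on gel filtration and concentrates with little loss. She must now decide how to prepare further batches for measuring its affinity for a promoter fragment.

Such readings arise when a protein acquires a [4Fe–4S] cluster in the cell and retains it through purification. Sulfur-to-iron charge transfer supplies the color, and in FNR the intact cluster promotes dimerization.

Excluding oxygen does not serve every iron–sulfur protein so well. Tagged mouse ISCA1 can come out of solution anaerobically while surviving bench purification with its [2Fe–2S] cluster. Uncharacterized carriers of that family therefore merit a trial in both atmospheres, judged on spectra before yield.

FNR, however, is an oxygen sensor. Air converts its cluster to [2Fe–2S] and eventually destroys it, weakening specific DNA binding. The student's anaerobic material is also soluble and loaded, so the conventional procedure is correct.

She should degas her buffers, equilibrate the columns and plasticware in the chamber, and purify as before. Spectra should be taken in sealed cuvettes, and binding should be measured without oxygen. Because experience with iron–sulfur preparations varies among laboratories, she should verify the solubility, spectrum and cluster content of each batch before using it.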